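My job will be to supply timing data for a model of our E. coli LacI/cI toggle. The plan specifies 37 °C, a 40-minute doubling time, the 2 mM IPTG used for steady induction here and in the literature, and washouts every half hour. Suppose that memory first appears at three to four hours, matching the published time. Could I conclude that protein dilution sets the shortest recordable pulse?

I notice that every point, including the published one, would rest on the same conventional input strength. Agreement would show reproducibility at that strength. But anything needing a harder push stays at baseline in such a test, and a limit of the stimulus gets credited to the system.

I remember this from auditory brain slices. When the current is kept low to avoid network bursts, probably triggered by a few excitable cells, many neurons with direct input never fire and are left off the map.

My IPTG would be that current, and the early washouts those neurons. I could overestimate the minimum severalfold, then build a false dilution limit into the model. So no, I could claim only a switching time at 2 mM.

The minimum moves with concentration. At 10 mM, such toggles can remember about 30 minutes, probably because LacI is inactivated sooner and more completely. Merely doubling the dose might miss this. I'll run 2, 5, 10 and 20 mM against 15, 30, 60 and 240 minutes, watching for impaired growth. After two washes and several doublings I'll score single cells, checking that a pulsed construct lacking the feedback repressor is off. The modellers will get a duration and switched fraction for each dose.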